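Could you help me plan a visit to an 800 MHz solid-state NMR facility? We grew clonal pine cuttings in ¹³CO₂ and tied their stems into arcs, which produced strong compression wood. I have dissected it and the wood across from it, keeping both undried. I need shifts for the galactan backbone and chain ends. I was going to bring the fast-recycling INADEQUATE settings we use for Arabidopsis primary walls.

Give most of your time to cross-polarisation proton-driven spin diffusion (CP-PDSD). Your Arabidopsis settings select mobile chains, but compression-wood galactan is relatively immobile and disordered even without drying. Its broad lines overlap cellulose, and a higher field will not remove broadening caused by disorder. INADEQUATE is likely to leave gaps with either direct or cross polarisation, and humidifying is unlikely to fill them.

1. Begin with 1D CP and direct-polarisation spectra, the latter at 2 s and 20 s delays. Experience is limited to severe compression wood in young plants of one pine species, so this check matters. Sharp galactan signals favoured at 2 s would justify your original plan. If the carbohydrate signals stay broad, continue.

2. Acquire 2D ¹³C–¹³C CP-PDSD at room temperature with a 1 ms ramped contact, a 2 s recycle delay and about 7 ms of indirect acquisition. Set mixing to 30 ms to keep transfer mostly inside each residue, since 400 ms reaches neighbouring polymers. Spinning at 12 kHz suits 600 MHz, and 16 kHz preserves that sideband spacing in ppm at your field, if the rotor permits.

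3. Measure the opposite wood identically as your galactan-poor reference. Process both with 50 Hz exponential broadening in the direct dimension and a squared sine bell in the indirect one.

4. From each spectrum, pull the galactose C4 slices at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones.

5. Compute compression slice − k × opposite slice at both positions. This is what uncovers the galactan. Start with the k that equalises cellulose C4 at 89 ppm, then adjust it both ways and discard peaks that shift.

6. Look for a complete galactose pattern in each difference. The backbone should show broad peaks near 105 ppm (C1), within 72–76 ppm (C2, C3 and C5) and near 62 ppm (C6).

7. Verify enrichment by sugar analysis on spare tissue. Your reference contains some galactan and differs in other polymers, so use the differences only for assignment.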